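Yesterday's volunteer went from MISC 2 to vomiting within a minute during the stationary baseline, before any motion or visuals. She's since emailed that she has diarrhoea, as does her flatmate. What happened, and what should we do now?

She most likely had gastroenteritis, quite possibly norovirus, which can cause very sudden vomiting. Food poisoning from a shared meal would also fit. With no stimulus running and a flatmate who also has diarrhoea, this wasn't motion sickness, and I'd treat the room as contaminated.

Pause testing there until it has been disinfected, even if it was cleaned yesterday, because alcohol wipes are unreliable against norovirus. Wear gloves, an apron and a mask, ventilate, and clean with detergent first. Then apply fresh bleach solution at 1,000 to 5,000 ppm for at least five minutes (one part 5% bleach to nine parts water gives the upper end). Cover at least two metres around where she vomited, plus handles, keypads and the toilet she used. Discard foam face pads, wash fabrics at 60°C and steam clean upholstery. For electronics, use a compatible product labelled effective against norovirus.

Tell whoever helped her or has used the room since, without naming her. Symptoms usually appear within 12 to 48 hours. They should wash their hands with soap and water, and anyone who falls ill should stay away until 48 hours after symptoms end.

Write back to say that it sounds like a stomach bug, and suggest rest and frequent fluids or oral rehydration solution. She should seek medical advice promptly if she can't keep fluids down, feels faint, passes little urine, or has bloody stools, severe pain or a high fever. The same goes for vomiting beyond two days or diarrhoea beyond a week.

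Log it as an adverse event, probably unrelated to the study, and notify your safety officer and ethics committee as local rules require. Exclude the session for illness, without counting her as susceptible. She can rebook in a week or two, but check her baseline carefully, as the room itself may now make her queasy. Finally, add a question to your booking reminder about vomiting or diarrhoea in the household during the past 48 hours.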